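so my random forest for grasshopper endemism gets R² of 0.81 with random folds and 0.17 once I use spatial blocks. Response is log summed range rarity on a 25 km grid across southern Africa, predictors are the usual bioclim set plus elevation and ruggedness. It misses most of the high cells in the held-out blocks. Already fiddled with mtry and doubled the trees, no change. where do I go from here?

Your forest is most likely recognizing locations by their climate. Neighboring cells share species and predictor values, so random folds flatter it, and 0.17 is nearer its real skill in new regions. More tuning won't close that gap. I'd work through these in order.

1. Check how much of the response is collecting effort. Plot it against log records per cell, and see whether the peaks survive dropping single-locality species. If they vanish, keep those species but damp their weights with 1/(range area + c). Try c = 60,000 km² and several much smaller values, since flightless species can have truly tiny ranges, and take the smallest that fades isolated specks while sparing known centers. If the response tracks effort, refit on well-sampled cells, or include effort and hold it constant when predicting. Also try mean range rarity, since the sum partly measures richness.

2. See whether the blocks force extrapolation. Holding out the whole winter-rainfall Cape leaves nothing similar to learn from. Map the dissimilarity index from CAST using your spatial folds. Misses in unfamiliar environments suggest extrapolation, while misses in familiar ones suggest sampling or missing predictors.

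3. Match validation to your purpose. For filling gaps between sampled cells, large blocks may be too harsh, and CAST's knndm will match folds to your actual prediction distances. For transfer to new regions, keep the blocks and report several sizes, say 100, 200 and 400 km. Calculate R² from pooled held-out predictions, since per-block values can be very unstable.

4. Add predictors of isolation and history, because similar climates can hold very different numbers of endemics. I'd try climate change velocity since the Last Glacial Maximum, isolation of highland habitat, geology and vegetation type. Trim bioclim to five or six variables, and nest any selection within the spatial folds. Modeling flightless species separately may sharpen the signal.

Start with the effort plot and a map of held-out residuals, which should take an afternoon. If skill stays near 0.2 after all this, use a GAM with a spatial smooth for mapping within the sampled area, and report that these environmental predictors transfer poorly between centers of endemism. That is a defensible result.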